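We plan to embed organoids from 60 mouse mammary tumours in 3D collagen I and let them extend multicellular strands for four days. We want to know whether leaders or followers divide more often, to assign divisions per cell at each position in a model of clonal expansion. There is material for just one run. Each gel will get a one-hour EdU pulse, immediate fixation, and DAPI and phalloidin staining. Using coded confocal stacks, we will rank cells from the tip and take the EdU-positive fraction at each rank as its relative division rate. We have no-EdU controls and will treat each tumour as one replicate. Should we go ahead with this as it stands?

Several possible problems are already covered by your design. EdU can damage DNA and stall the cycle, but a one-hour pulse followed by fixation leaves little time for that to distort the count, or for many cells to change rank. A molecule that small should cross collagen and thin strands quickly. The copper click reaction can spoil phalloidin staining, which is avoided by the usual order of staining afterwards. Your controls, coding and tumour-level replication deal with background, scoring bias and non-independence.

The harder issue is what the label reports. EdU marks cells that are making DNA, so the positive fraction is roughly the rate of entry into S phase multiplied by the time spent there. It gives relative division rates only if S phase lasts equally long at every rank and labelled cells go on to divide equally often. Two populations that both divide every 24 hours, with S phases of 8 and 12 hours, would label at about a third and a half. A slower population could even label more heavily.

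You have no assurance of equal timing here. Leaders pull on collagen and squeeze their nuclei through it, and nuclear deformation can cause replication stress, which prolongs S phase or delays mitosis. Leaders and followers also exchange places over hours, so a cell could replicate at the tip and divide behind it. Both effects would track position, so 60 tumours would only make the biased estimate more precise, and the fixed gels could not correct it afterwards.

I would not run it as it stands, because there is a real risk of giving your model the wrong rates, or even the wrong ordering. Add gentle transmitted-light time-lapse imaging over the last day, on as many tumours as you can accommodate, and count completed divisions per cell-hour at the tip and behind it. Then pulse and fix the same gels as planned, using the observed divisions for the model and EdU as supporting evidence.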